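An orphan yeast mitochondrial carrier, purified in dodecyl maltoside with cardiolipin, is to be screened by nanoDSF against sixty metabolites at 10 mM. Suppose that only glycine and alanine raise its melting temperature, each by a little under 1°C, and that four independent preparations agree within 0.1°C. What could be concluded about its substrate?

Shifts this small invite the charge of noise, but agreement among four preparations answers it. The weakness is that every observation comes from one protein. Some additives stabilize proteins whatever their function, and an experiment that varies only the additive cannot distinguish this from recognition. Here two similar compounds could share such an effect and head the list simply because the true substrate is missing. The carrier would then acquire a false preference for small, neutral amino acids.

For unknown reasons, 10 mM glycine or alanine can add roughly 0.5–1°C to the melting temperature of carriers that transport something quite different. Neither the replicates nor the fifty-eight negatives exclude this, so no substrate has yet been identified. Test both hits at 10 and 50 mM on the target and on the phosphate, ADP/ATP and dicarboxylate carriers, matching buffer, detergent and lipid. Measure each shift from that protein's own baseline. Take a selective hit on to transport assays, but if all the carriers respond alike, report no convincing candidate and broaden the library.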